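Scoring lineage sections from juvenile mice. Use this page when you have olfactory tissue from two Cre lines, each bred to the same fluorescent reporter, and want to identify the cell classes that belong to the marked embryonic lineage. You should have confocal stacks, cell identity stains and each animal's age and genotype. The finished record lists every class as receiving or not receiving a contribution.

A cell shows label only if its reporter both recombined and remains detectably expressed. Two drivers can therefore share one false negative. Under P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can skip postnatal receptor neurons amid labelled cells, though P0-Cre with ROSA26-lacZ marks some.

1. Add a reporter differing in locus and promoter to expose such gaps. Use ROSA26-lacZ for olfactory neurons.
2. Before entering "no contribution", require near-complete labelling of that class (labelled cells divided by marker-positive cells) in age-matched germline Cre controls. This demonstrates expression.
3. Also require recombination at your Cre's stage, tested separately for late or inducible drivers, because early success may not carry over. If either requirement fails, enter "uninformative".
4. Immunostain both reporters against matched Cre-negative controls, since sensitivity affects counts.
5. Count widely spaced fields per animal, class and reporter, because clusters are scattered.
6. Investigate conflicts by genomic PCR on sorted unlabelled cells, which can reveal recombination without signal.
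7. Look for local Cre expression, which can mimic ancestry.

Laboratories disagree about the olfactory pattern, so confirm it in your material.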